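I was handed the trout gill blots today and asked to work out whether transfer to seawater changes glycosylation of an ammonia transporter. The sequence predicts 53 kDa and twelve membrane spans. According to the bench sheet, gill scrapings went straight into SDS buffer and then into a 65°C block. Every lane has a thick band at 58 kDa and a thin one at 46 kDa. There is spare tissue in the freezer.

Twelve membrane spans went straight into hot SDS, and that worries me. My thick band could be aggregate, which can dominate a lane just a quarter above the monomer and resemble a glycoform. The thin one could be glycosylated monomer, since these proteins often run fast.

I'll extract membranes from spare tissue in 1% dodecyl maltoside with inhibitors overnight at 4°C, spin, and leave the supernatant in reducing SDS buffer overnight at room temperature. Beside it I'll load the same tissue prepared hot. If harsh handling builds 58 at the expense of 46, it's probably aggregate. I won't label either before then.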